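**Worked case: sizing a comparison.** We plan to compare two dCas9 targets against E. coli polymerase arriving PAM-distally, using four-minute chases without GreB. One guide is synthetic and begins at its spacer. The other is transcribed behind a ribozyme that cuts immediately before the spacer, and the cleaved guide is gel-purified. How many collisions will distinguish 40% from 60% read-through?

Extra sequence at the end where strand separation begins invites caution, because a loose overhang probably helps peeling start. An unpaired 5′ guide extension thus weakens this kind of block, unlike one that bridges the bubble by pairing with the displaced DNA strand.

That requires the extension to be present during the collision. Here it is cut off and purified away before dCas9 is loaded, so neither guide has a tail.

The ordinary calculation applies. For 80% power at two-sided 5% significance, collect about 100 collisions per guide across several chambers. Make the usual corrections for initial occupancy and spontaneous protein loss, and compare the two proportions directly.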